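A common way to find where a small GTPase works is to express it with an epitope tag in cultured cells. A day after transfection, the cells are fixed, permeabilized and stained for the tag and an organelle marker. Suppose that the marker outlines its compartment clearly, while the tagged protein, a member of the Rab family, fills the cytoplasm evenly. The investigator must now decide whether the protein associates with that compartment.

An even stain cannot settle this question. Rabs cycle between membranes and cytosol, and overexpression can produce enough soluble protein to conceal an entire organelle. Rab12 is an example: its Golgi pool is hidden in directly fixed cells whichever end carries the tag. Because fixative crosslinks the soluble protein in place, detergent added afterward cannot remove it.

The remedy is to release the cytosol before fixation. Dilute digitonin opens the cholesterol-rich plasma membrane while largely sparing internal membranes. Pipette gently throughout.

1. Prepare 110 mM potassium acetate, 20 mM HEPES at pH 7.2 and 2 mM magnesium acetate. Make a fivefold version as well, and chill both.
2. Wash the living cells twice in 1× buffer.
3. Incubate for 5 minutes on ice in 1× buffer containing 40 µg/mL digitonin.
4. Wash once in 1× buffer, incubate for 5 minutes in 5× buffer, and wash again in 1×.
5. Fix for 15 minutes in 4% paraformaldehyde, then wash with PBS.
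6. Block for 30 minutes in PBS containing 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine.
7. Stain for the tag and a marker such as TGN46.

Include unextracted, untransfected and soluble GFP controls. The haze should clear, the marker should retain its shape, and only transfected cells should stain for the tag. Persistent cytoplasmic GFP calls for more digitonin or time, whereas detached cells or distorted organelles call for less. If the tag signal vanishes, replace the 5× buffer with 1×, since salt can strip weakly bound proteins.

These conditions rest on qualitative images of Rab12 in HeLa cells, and results differ among laboratories, so verify them with your controls. Only extraction-resistant protein remains visible. The images therefore neither measure the membrane-bound fraction in life nor exclude other locations. Omit extraction if ordinary fixation already resolves the membranes or if the soluble pool is your subject.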